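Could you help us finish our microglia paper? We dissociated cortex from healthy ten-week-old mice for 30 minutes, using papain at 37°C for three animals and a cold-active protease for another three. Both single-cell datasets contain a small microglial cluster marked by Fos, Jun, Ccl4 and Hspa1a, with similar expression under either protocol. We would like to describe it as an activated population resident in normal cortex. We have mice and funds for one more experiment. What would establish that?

A quick write-up would treat agreement between your protocols as proof that the cluster is native, when both could have created it. Cooling dampens transcription, yet cells can still induce heat shock genes and a separate cold program. The evidence is narrow and the size of the bias unknown, so call the origin unresolved and measure it.

1. Spend the experiment on labeling. Add 10 mM 4-thiouridine to the buffers for the 30-minute dissociation, away from light. The high dose offsets brief exposure and poor penetration. Replicate both protocols, since responses differ between preparations.
2. Run unlabeled dissociations to obtain background conversions. If the label alters expression, titrate it down.
3. If feasible, label intact mice for 30 minutes and homogenize the cortex immediately. Genes highly labeled here as well may just turn over rapidly. Bear in mind that injection can cause stress and that homogenate contains a different mixture of cells.
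4. Fix suspensions in 80% methanol and add 10 mM iodoacetamide overnight at room temperature. Treat extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Quench with DTT, then prepare libraries.
5. Count T-to-C conversions at base quality 20 or higher. In bulk libraries, mask sites with fewer than ten reads or over 25% mismatches, as variants resemble label.
6. Divide each gene's conversions by the reference T bases sequenced. Flag genes at least five standard deviations above the mean across genes, and check them against both controls.
7. Delete molecules with two or more conversions, rebuild the matrix, and recluster without changing settings. Repeat at other cutoffs.

If the cluster joins the other microglia and its markers label mainly during dissociation, attribute it to preparation. Persistence supports your claim without proving it, because labeling is incomplete and misses earlier stress, RNA degradation and selective cell loss. Avoid regressing out a published stress list, which could erase real activation.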